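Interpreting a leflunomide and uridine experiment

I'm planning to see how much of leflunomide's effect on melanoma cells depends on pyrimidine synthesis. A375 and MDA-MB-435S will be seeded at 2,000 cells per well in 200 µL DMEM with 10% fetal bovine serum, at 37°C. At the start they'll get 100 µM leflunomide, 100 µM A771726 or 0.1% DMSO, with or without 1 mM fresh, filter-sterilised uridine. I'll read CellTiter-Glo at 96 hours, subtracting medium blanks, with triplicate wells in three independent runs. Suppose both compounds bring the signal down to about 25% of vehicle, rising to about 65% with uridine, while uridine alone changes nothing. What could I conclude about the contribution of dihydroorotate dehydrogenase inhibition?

You could conclude that pyrimidine shortage, consistent with dihydroorotate dehydrogenase (DHODH) inhibition, accounts for a substantial part of the effect, roughly half on this readout. The remainder is not reversed by uridine and probably reflects other actions of the compounds at 100 µM.

Uridine enters the salvage pathway and is converted to UMP, bypassing the step that DHODH catalyses. Each compound lowers the signal by 75 percentage points, and uridine restores 40 of them, or about 53%. Since uridine alone does nothing, this is a rescue and cannot be put down to general growth stimulation. The matching result with A771726, leflunomide's active metabolite and a direct DHODH inhibitor, fits that interpretation.

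One might wonder whether a single addition of uridine lasts four days, since running out would make the rescue look too small. Each well starts with 200 nmol. Even if the cells grew to 50,000, at a rough requirement of 0.1 pmol of pyrimidine per cell they would incorporate only about 5 nmol. Uridine is also chemically stable at 37°C and neutral pH. Enzymes in the cells or serum may break some down, but around 100 µM is usually enough for rescue, so about 90% would have to disappear before supply became a concern. That is unlikely with so few cells, and there is no need to replenish it.

The residual inhibition is unsurprising at this concentration, where these compounds can affect other targets, including kinases and mitochondrial function, although this experiment does not identify which. The fraction is approximate because CellTiter-Glo measures ATP after several rounds of growth.

You could write that uridine restored the viability signal from about 25% to 65% of vehicle, supporting a major contribution from DHODH inhibition alongside a uridine-insensitive component.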